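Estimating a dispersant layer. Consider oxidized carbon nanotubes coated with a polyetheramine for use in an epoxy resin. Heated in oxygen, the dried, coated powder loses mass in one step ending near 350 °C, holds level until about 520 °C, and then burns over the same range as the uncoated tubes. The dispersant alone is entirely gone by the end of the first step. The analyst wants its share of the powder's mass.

Amine-rich coatings can apparently cause oxidized nanotubes to burn during the polymer step. The losses then merge, exaggerating the loading, and composition must be found from nitrogen content. Here, however, the coated powder itself shows two steps divided by a long plateau, with the tubes burning at their normal temperature. The conventional reading therefore holds. At a temperature midway along the plateau, take the fractional losses of the coated powder, a, and the uncoated tubes, b. The dispersant's mass fraction is (a − b)/(1 − b).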